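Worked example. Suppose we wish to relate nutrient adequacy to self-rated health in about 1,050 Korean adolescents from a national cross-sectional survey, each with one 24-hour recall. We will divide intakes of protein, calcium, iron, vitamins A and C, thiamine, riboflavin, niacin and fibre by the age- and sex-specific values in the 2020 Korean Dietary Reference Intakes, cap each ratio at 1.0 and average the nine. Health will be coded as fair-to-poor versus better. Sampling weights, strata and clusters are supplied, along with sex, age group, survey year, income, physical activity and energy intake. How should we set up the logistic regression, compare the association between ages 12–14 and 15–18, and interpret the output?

Because the denominators depend on age, the choice of the 2020 reference values over the 2025 revision deserves a quick calculation. Changing one recommendation by 10% moves a nine-nutrient score by at most about 0.01, and not at all for anyone remaining above the cap. Much of that shift is shared within an age and sex group and absorbed by adjustment. Materially changing the slopes would take large revisions to several nutrients, so the 2020 values are reasonable. A single recall matters more, since daily variation tends to weaken both the association and any age difference.

Declare the weights, strata and clusters on the full dataset, rescale the weights for pooled years, and analyse adolescents as a subpopulation. Code fair-to-poor health as 1 and multiply adequacy by ten. Fit a survey logistic regression on that score, sex, age group, year, income, activity and energy, checking for curvature. Then add a score-by-age-group interaction, with ages 12–14 as the reference.

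The first model gives the overall odds ratio per 0.1 higher adequacy. In the second, if b is the score coefficient and c the interaction coefficient, the odds ratios are exp(b) at 12–14 and exp(b + c) at 15–18. Compare ages using exp(c), its confidence interval and a design-based Wald test, since significance in only one group does not demonstrate a difference. An odds ratio of 0.90, for example, means 10% lower adjusted odds of fair-to-poor health at the same energy intake, interpreted as a cross-sectional association.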